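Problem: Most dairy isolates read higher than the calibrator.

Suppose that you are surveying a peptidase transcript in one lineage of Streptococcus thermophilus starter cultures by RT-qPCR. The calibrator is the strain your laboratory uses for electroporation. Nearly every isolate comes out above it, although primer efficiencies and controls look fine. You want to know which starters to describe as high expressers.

Possible cause: The calibrator may be the unusual strain. This happens in CC17 group B Streptococcus, where the easily transformed BM110 lacks SagCOH1II, a restriction-modification system present in about 90% of the lineage. The system blocks plasmids and raises nanR mRNA through methylation, so ordinary isolates look high beside BM110. A similar effect in S. thermophilus is unproven, and some systems methylate DNA without altering transcription, but carriage is a sensible place to start. Repeating the plate cannot tell you whether its denominator is typical.

What to do:

1. Search the assemblies of the calibrator and isolates for restriction-modification systems.
2. Where a suitable enzyme exists, confirm activity with a digest that the corresponding methylation blocks.
3. If carriage differs, measure the peptidase transcript against a validated housekeeping gene at matched culture density, in the medium of interest, and compare carriers with noncarriers.

Decision: If all strains share the same active systems, this bias is unlikely, so keep your single calibrator. If expression tracks carriage, recalibrate to a strain with the majority's systems before naming any high expressers.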